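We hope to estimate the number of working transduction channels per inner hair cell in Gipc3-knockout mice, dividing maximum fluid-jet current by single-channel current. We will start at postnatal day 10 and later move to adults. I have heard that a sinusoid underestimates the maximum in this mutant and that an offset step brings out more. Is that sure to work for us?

At day 10, yes. Those cells give a control-like maximum with the sinusoid alone and a larger current after an excitatory step. Deliver a burst, step toward the tallest row, and repeat the burst unchanged, in controls too. Set the drive to flatten the peaks if you safely can, since forcing it can separate rows and lose current.

Calculate your estimate from each burst. The first probably undercounts working channels, and any response without flat peaks gives only a lower bound. Avoid assigning the difference to the extra rows, as it could also come from ordinary rows responding more after a shift in adaptation or mechanics.

In adults, a gain is a possibility to check. At moderate drive, alternate a few burst pairs with and without the step, and compare responses to a small stimulus before and after.

Use the step now for the pups and report both currents. Build the adult series around it only if the increase requires the step and the bundles recover.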